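A sugar without an entry in the UniMod database can be identified in a mass spectrum and still be missing from the library that FragPipe 22.0 exports by default. Later analysis with that library cannot quantify it. In general, whatever an early eligibility rule removes is invisible to every subsequent step, however careful.

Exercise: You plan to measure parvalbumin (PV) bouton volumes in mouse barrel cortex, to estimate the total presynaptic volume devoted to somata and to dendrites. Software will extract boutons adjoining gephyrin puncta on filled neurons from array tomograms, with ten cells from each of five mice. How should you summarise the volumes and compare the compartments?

Solution: Begin with how objects enter the dataset. They need one particular credential, and when small or unusual members lack it, the remainder misrepresents the population. Gephyrin stands where the database entry stood, and the extracted boutons are the library.

Gephyrin cannot be detected at some 20–33% of somatic PV synapses, versus roughly 10% of dendritic ones, and the excluded boutons have about half the volume. Means will run high and totals low, especially on somata.

Unlike the dropped sugars, these synapses have not already been identified, so recovering them takes another stain. Extract VGAT-positive PV boutons apposed to GABA-A receptor α1, keeping gephyrin only as an annotation. In an electron microscopy subset, establish the number and sizes of synapses still missed in each compartment. Then sum volumes per cell, allow for each compartment's losses, and compare with the mouse as the replicate.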